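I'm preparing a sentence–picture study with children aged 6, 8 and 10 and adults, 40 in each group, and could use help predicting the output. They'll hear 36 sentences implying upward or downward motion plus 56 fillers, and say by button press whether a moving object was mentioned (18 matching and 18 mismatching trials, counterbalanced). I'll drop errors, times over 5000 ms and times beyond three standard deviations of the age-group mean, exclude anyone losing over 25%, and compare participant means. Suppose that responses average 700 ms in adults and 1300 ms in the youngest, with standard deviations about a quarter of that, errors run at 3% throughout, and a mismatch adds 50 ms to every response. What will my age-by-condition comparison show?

You should expect faster responses with age and a mismatch cost of about 50 ms in every group: roughly 675 versus 725 ms in adults, and 1275 versus 1325 ms in six-year-olds.

Trimming could shrink that cost if it removed many more of the slower mismatch trials. Here, though, the upper cutoffs are about 1225 ms for adults and 2275 ms for the youngest, and 50 ms is only 0.15–0.3 standard deviations. Even with right-skewed times, you would lose roughly 1–2% of trials, only slightly more from the mismatch condition, costing a few milliseconds of the effect. Errors remove 3% from both conditions alike, the 5000 ms limit is practically irrelevant, and hardly anyone will approach 25% loss.

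The straightforward prediction holds. With 40 per group, the standard error of the mismatch cost is roughly 10 ms in adults and 17 ms in the youngest, so expect clear main effects of age and condition, approximately parallel lines, and no interaction beyond sampling noise.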